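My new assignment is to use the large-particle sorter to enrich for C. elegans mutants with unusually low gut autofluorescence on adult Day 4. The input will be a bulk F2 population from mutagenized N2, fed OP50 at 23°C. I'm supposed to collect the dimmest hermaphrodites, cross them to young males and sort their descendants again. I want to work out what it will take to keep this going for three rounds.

The gate is easy enough. The harder part is that everything I collect will be nearly out of sperm, and a dim worm is useless to me unless it breeds. My instinct is to supply males and keep FUdR well away, since it stops hatching. That instinct would cost me offspring: under these culture conditions, transiently treated hermaphrodites produce more progeny after Day 4 mating than untreated ones do.

I have to schedule this well ahead of the sort. Counting from egg preparation, the worms go onto 25 µM FUdR at 48 hours and get washed onto seeded, drug-free plates at 72. At six days I sort and add Day 1 wild-type males. Their F2 start the next round. I mustn't let the booking slip, because I have no assurance of a benefit with later mating.

First I'll run treated and untreated parental worms through identical washes and sorting, keep both well fed, mate them individually and count live young. I'll also check how those young look, since harm hasn't been ruled in or out. If plain mating can't sustain the rounds and the pulse is clearly better, it goes into my protocol.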